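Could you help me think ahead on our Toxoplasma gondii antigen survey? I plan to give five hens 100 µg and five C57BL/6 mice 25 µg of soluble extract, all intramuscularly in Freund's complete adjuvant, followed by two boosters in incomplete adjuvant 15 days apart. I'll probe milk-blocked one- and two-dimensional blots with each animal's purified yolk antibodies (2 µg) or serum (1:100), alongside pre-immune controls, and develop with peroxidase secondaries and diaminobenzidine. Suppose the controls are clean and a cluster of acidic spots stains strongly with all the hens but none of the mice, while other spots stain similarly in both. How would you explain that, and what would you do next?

The most likely explanation is a real host difference in antibody recognition: the acidic cluster is immunogenic in hens but elicits little or no blot-detectable antibody in C57BL/6 mice. I would identify those spots next.

Birds and mammals differ in their antibody repertoires, MHC molecules and self-tolerance. C57BL/6 mice also share a single MHC class II type, so all five could respond poorly to the same protein. A cluster may well be one protein in several charge states.

Injection route can influence which antigens dominate a response, but both species receive the extract intramuscularly, with the same adjuvants and schedule, so there is no route difference to explain the pattern. The spots that stain similarly show that the mice responded and that their detection system works, which argues against a general lack of sensitivity. Clean pre-immune blots tie the hens' reactivity to immunisation, and agreement across all five makes an individual quirk unlikely.

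Match the cluster to a parallel Coomassie-stained gel, excise the spots and identify them by tandem mass spectrometry. Then express the leading candidates and test each animal's antibodies by blot and ELISA titration, confirming the assignment by checking that recombinant protein competes away the hens' staining of the cluster. Report it as recognised by hens but not C57BL/6 mice under this protocol. If you are seeking diagnostic antigens, follow up with sera from naturally infected hosts.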